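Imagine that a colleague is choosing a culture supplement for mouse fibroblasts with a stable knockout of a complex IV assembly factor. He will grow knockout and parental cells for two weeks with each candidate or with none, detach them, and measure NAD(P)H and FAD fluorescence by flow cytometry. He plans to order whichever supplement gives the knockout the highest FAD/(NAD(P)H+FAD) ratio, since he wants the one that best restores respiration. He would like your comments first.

The weak point is the assumption that a higher ratio means recovery. Acute inhibition usually raises NAD(P)H and pushes the ratio down, but his cells live with their defect. In activated mouse B cells, a chronic mitochondrial defect can produce a raised ratio alongside reduced respiration. The evidence from different labs is not uniform, and he needs to see how his own fibroblasts behave before choosing a winner.

He should revise the experiment as follows:

1. Prepare parental and knockout cells under each supplement condition at matched confluence. Include quiescent and serum-stimulated cultures, so that he can compare like growth states.
2. Detach all cultures identically and equilibrate them for 45–60 minutes at 37 °C under 5% CO2 in assay medium lacking glucose. Set up parallel aliquots with 10 mM glucose to see whether fuel supply alters the comparison.
3. Run the cytometer at 20–22 °C, exciting at 355 nm and detecting NAD(P)H through 450/50 and FAD through 560/40.
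4. Compute each baseline ratio from live-cell medians, keeping the individual signals beside it.
5. Treat the glucose-free aliquots with 10 µM oligomycin and measure the change in NAD(P)H among cells of matching scatter.

The stimulated parental cells must show a rise before a flat knockout response means anything. If they don't, he should examine the dose, stimulation and viability.

If parental cells respond while the knockout starts at a higher ratio and stays flat, he should suspect that respiration is still impaired, however good the ratio looks. If both respond, a difference in ratios is not enough to establish a remaining defect. If the knockout's baseline is no higher, he has no grounds for reading the scale backwards. Without the oligomycin readings, he should list both signals and leave the supplements unranked.

He should then measure oxygen consumption in the unsupplemented knockout and with the candidates, starting with any that restore an oligomycin response, and order the supplement that improves it most.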